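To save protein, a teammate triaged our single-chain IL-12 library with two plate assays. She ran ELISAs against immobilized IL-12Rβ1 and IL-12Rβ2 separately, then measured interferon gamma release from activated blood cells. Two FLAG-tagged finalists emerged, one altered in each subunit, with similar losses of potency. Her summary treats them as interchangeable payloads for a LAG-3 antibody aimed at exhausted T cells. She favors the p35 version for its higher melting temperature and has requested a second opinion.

Equal attenuation does not make these finalists equally recoverable. The p40 change may prevent capture at the cell surface, a job the antibody can take over. The p35 change may leave capture intact while impairing the next step. Such a molecule stands to gain little from LAG-3 binding and could also be diverted onto other receptor-bearing cells. Separate ELISAs cannot establish what either does on a complete receptor.

Before considering stability, compare anti-FLAG flow binding curves for both unfused finalists and wild type on cells expressing both chains. Cover roughly 10 pM to 1 µM, reaching wild-type saturation, and correct against cells lacking the receptor. Recheck on activated T cells. Prefer the finalist whose cell binding is largely gone, as long as high doses still signal. If both bind well, return to the library's p40 interface variants.

The supporting evidence is sparse and concerns PD-1, so confirm the choice on LAG-3-positive and LAG-3-negative reporters. Only positive cells should show a large ratio of control-fusion EC50 to targeted-fusion EC50.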